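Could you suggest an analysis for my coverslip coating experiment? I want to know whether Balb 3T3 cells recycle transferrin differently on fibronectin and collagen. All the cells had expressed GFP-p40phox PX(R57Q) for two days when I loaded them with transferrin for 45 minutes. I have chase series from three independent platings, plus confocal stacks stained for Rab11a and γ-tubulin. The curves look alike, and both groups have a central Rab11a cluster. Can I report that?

Yes, a standard comparison will do. The construct deserves a moment's thought, because an expressed PX domain that binds PI3P can sequester the lipid and mimic Vps34 inhibition. Rab11a then scatters and the pericentriolar compartment disappears while transferrin release stays normal. With such a probe, neither matching curves nor picking faint cells would establish that the compartment was intact.

Your construct carries R57Q, which prevents PI3P binding, so that concern does not apply. You have no need to titrate expression or repeat the work without it.

Subtract background and express the transferrin remaining at each time as a fraction of the signal at the start of the chase. Estimate a release half-time for each coating in each plating. Then report the paired difference with its confidence interval, treating platings as the replicates. Score the Rab11a cluster near the centrosome through the full stacks, with the coating labels hidden.

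If the numbers bear out your impression, report that you detected no difference in release and that cells kept the compartment on both coatings.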